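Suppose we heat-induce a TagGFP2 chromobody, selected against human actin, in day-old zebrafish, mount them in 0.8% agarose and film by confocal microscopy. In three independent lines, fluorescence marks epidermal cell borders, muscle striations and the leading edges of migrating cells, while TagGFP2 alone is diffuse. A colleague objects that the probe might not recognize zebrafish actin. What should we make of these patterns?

The objection depends on how different the two actins are. Human and zebrafish cytoplasmic actins are roughly 98–99% identical, differing at only a handful of about 375 residues, and muscle isoforms remain over 90% identical to them. A nanobody contacts roughly 15–25 residues, so its epitope is probably preserved. One unlucky substitution could weaken binding, but a probe that failed to bind should look like diffuse TagGFP2. Aggregation would give puncta, and an unrelated partner would have to mimic actin in three different structures. Agreement among independent lines also makes an insertion artefact implausible.

Saturation after heat induction is another possibility. Actin is present at roughly 100 µM in many cells, and more in muscle, against a probe concentration plausibly in the low micromolar range. Binding sites are therefore unlikely to run out, and excess probe would add diffuse background without creating striations or bright leading edges.

The patterns are good evidence that the chromobody recognizes zebrafish actin and reports its distribution at the epidermal cortex, in sarcomeres and in protrusions. Phalloidin staining could establish whether every filament population is labelled equally, but the species objection gives no good reason to doubt the structures seen.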